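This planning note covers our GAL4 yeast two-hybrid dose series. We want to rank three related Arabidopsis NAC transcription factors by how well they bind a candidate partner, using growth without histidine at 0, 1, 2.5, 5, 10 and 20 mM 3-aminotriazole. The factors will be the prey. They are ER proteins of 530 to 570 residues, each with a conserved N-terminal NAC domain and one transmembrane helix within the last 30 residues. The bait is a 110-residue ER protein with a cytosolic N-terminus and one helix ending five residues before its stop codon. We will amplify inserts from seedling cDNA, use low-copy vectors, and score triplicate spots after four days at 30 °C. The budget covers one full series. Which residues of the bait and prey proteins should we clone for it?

My instinct is to remove the membrane anchors, because GAL4 fusions must reach the nucleus. The bait helix ends at residue 105 and probably starts near 85, which suggests bait residues 1 to about 83, with each prey ending just before its helix.

Should I trim the prey to their NAC domains? I see no reason to. Their activation regions are not a major problem in prey, and the divergent regions may be what distinguishes their binding. Low-copy vectors limit overexpression, and the aminotriazole range should cope with modest background.

What troubles me is that truncation assumes the binding site lies in the soluble parts. Both partners are anchored in the ER by C-terminal helices, and the bait is so small that its helix is about a fifth of the protein. They could bind through those helices or the residues beside them. If so, I would be deleting the interaction, and the only series might give blank plates or a tidy ranking of weak residual contacts.

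Could I use full-length proteins instead? They might stay at the ER and give false negatives. Still, some anchored fusions do reach the nucleus in sufficient amounts to activate a reporter, so I cannot settle this from topology. Both versions can be amplified from the same cDNA with one extra reverse primer per gene, and a few plates would test them before the budget is committed.

I would therefore clone the bait as residues 1–110 and approximately 1–83, and each prey as both full length and residue 1 to just before its predicted helix, roughly 500–540 depending on the protein. With GAL4 at the N-termini, I would spot the two baits against the six prey, giving 2 × 6 = 12 pairs, plus empty-vector controls, at 0 and 2.5 mM only. The full series then goes to the format giving specific growth, using equivalent boundaries for all three factors and preferring the truncations if they perform as well.

I am confident that this pilot is worthwhile, but unsure which format will win. If only the anchored forms work, I would suspect helix-dependent binding and treat the ranking as provisional, since nuclear access could also differ.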